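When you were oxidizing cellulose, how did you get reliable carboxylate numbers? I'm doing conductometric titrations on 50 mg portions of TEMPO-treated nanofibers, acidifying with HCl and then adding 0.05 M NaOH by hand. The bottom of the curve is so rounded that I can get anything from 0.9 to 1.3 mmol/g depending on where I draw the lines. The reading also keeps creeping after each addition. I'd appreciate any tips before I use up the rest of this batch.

I have no bench experience of my own, but the creep suggests slow equilibration or CO2 uptake. Disperse the fibers thoroughly at about 0.1% in boiled, cooled water with 1 mM NaCl, adjust to about pH 3, and titrate under nitrogen at constant temperature.

Your carboxylates consume only about 1.1 mL of titrant, so switch to fresh, standardized 0.01 M NaOH, adding 0.2 mL every 60 seconds or once the reading settles.

Some rounding is normal. Correct for dilution, fit only the straight outer branches, and take the volume between their intersections with the plateau line, using the same rule each time and the true dry mass.

Before using more sample, run an HCl/NaCl blank. A plateau there suggests carbonate contamination. If the curves stay ambiguous, cross-check by methylene blue adsorption.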